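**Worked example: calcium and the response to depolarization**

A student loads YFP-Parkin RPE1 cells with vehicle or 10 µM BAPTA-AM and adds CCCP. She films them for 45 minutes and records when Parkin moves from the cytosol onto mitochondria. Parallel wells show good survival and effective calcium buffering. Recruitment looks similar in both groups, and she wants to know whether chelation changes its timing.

The controls a chelator needs depend on the endpoint. When the endpoint is disappearance of mitochondria, 10 µM BAPTA-AM can mislead because it may suppress general autophagy. The dose must then be chosen by comparing LC3-II with and without bafilomycin A1.

Here the measurement ends with Parkin's arrival. This follows PINK1 accumulation on depolarized mitochondria and requires neither autophagosomes nor lysosomal digestion. Stalled degradation would not account for the recruitment times, so the student can keep her dose and analyze the films as planned.

She should apply one recruitment threshold to coded recordings and plot the fraction of cells that have crossed it against time, keeping nonresponders in the denominator. For each independent experiment, she takes the time at which half the cells have responded and subtracts the vehicle value from the chelator value. She then reports the mean difference with its confidence interval. A narrow interval around zero means that this degree of buffering has little effect on recruitment timing. The conclusion applies to that step and leaves later clearance open.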